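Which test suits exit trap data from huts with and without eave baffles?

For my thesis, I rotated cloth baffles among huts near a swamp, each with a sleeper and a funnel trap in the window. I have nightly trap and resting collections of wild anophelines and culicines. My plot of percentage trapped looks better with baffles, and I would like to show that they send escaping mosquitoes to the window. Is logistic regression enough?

Logistic regression on percentage trapped is the standard choice, but it responds to an emptier room just as it does to a fuller trap. Baffles can obstruct incoming mosquitoes, so a jump of roughly 20 points is possible with no additional captures, however small the P value.

Analyze the numbers themselves, once for anophelines and once for culicines, since they may respond differently.

1. Average the trap, resting and total catches per hut-night for each eave setting.
2. Fit a negative binomial model to each, with baffles, hut, sleeper and date as terms. Report the baffle rate ratios and intervals, leading with the trap's.
3. Explain the percentage using pooled counts, for which odds ratio = trap ratio / resting ratio.

Propose diversion only if trap catches increase while totals are at least maintained. If trap catches stagnate or drop and resting catches shrink, attribute the percentage to fewer mosquitoes indoors. Reduced entry is then a candidate explanation that you have not measured.

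Not every group sees this pattern, so check your own table before assuming either account.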